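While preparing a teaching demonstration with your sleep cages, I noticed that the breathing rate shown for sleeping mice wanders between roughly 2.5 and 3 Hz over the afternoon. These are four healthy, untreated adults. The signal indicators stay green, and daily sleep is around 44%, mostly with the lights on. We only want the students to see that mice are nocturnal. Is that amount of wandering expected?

Yes, that is expected. A rate of 2.5 to 3 Hz is 150 to 180 breaths per minute, which is normal for a sleeping mouse. Breathing shifts with sleep stage and body temperature, and the displayed estimate also moves a little as the animal changes position on the sensor. Green indicators and about 44% daily sleep, mostly with the lights on, are just what you should see in healthy adults, so there is nothing to adjust.

For the demonstration, plot percent sleep in hourly bins over two or three days, with the dark periods shaded. Show the four mice individually along with their average, and students should easily spot the sharp drop in sleep at lights off. Mention that mice sleep in short bouts and often nap late in the night, so some daytime activity and nighttime sleep are normal.

Save that plot beforehand and avoid changing cages on the day, because fresh bedding or a room full of students can keep the mice awake just when you want them asleep.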